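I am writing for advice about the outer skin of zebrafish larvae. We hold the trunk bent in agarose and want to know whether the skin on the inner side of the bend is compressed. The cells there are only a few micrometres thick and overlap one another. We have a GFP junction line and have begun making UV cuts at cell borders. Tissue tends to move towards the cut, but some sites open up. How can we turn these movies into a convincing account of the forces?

Ordinarily you would classify opening as tension and closing as compression, but that assumes the laser damaged only the junction. In skin this thin, a nucleus may sit directly below your target. In the fly amnioserosa, nuclear hits go with outward movement in otherwise inward-moving tissue. That is a correlation from a single tissue, so test it in your fish. Until then, describe the opening sites as unexplained and possibly artefactual.

1. Bring in a red histone marker. Seeing nuclei while you aim matters more than anything else here.
2. Use pilot shots to find how far damage spreads. Collect a stack just before every cut and keep at least that distance from all nuclei, including those in neighbouring cells and the layer beneath.
3. Make a separate series deliberately over nuclei.
4. Take another stack afterwards, and have a colleague score nuclear damage without seeing the motion. Tabulate hits against direction and report the hit cuts separately.
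5. Run particle image velocimetry on 3 µm projections from one second before and five seconds after the shot. Try a 3 µm interrogation window and a 6 µm search window, discarding the shortest 10% of vectors.
6. Calculate cos θ = v·(c−p)/(|v||c−p|), where v is the vector, p its position and c the cut. Angles under 90° are inward. Give speeds and the inward fraction for each larva.
7. Confirm, with identical timing, that uncut skin stays nearly still and a tissue known to be tensed springs outward.

If sites still open with nuclei unharmed, local tension becomes a reasonable interpretation.

For the compression claim, also compare straight, curved and tricellular junctions and check live cross sections for bulging. Even well-placed cuts can dismantle microtubules throughout the targeted cells, so neighbours may be moving into weakened cells. Leakage and wound contraction also remain possible at five seconds.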